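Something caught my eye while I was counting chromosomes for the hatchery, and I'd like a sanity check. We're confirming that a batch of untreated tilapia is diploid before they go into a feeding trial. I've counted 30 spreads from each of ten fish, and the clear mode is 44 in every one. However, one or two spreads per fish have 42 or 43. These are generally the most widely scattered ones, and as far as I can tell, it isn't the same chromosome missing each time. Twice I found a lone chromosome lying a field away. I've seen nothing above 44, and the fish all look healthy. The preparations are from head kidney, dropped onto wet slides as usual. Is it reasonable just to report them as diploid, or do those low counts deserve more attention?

Yes, report them as diploid. A clear mode of 44 in all ten fish is the expected result for the commonly farmed tilapias, and 30 spreads each is ample.

The low counts look like ordinary chromosome loss during dropping. They occur in the most scattered spreads, involve different chromosomes, and you have even found strays nearby. Triploids would have about 66, and nothing here calls for further testing.

You could write, "All ten fish examined were diploid (modal 2n = 44; 30 metaphases per fish), with occasional counts of 42 or 43 consistent with preparation loss." Keep those counts in the record and go ahead with the feeding trial.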